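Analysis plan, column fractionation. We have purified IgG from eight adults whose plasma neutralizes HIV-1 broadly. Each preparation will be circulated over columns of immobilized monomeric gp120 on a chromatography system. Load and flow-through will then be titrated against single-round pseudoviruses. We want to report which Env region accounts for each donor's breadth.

Every preparation will also be titrated against single and double N332-supersite glycan knockouts, whatever the column retains. Potency losses relative to the matched parent in at least four backgrounds, preferably spanning subtypes, will support an N332 assignment even when the flow-through stays active.

Active flow-through cannot exclude this site, because perhaps half of N332-dependent broad responses are poorly removed by monomers. Double knockouts are included because the antibodies can use neighboring glycans. Laboratories disagree on how often removal fails, so we will compare column and knockout results donor by donor.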